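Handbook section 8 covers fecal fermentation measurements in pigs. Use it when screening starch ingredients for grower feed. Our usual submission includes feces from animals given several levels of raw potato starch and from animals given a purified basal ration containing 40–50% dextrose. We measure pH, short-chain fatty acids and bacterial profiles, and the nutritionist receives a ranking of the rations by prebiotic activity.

1. Establish whether the basal pigs had diarrhea, using fecal scores, dry matter, intake and weight gain. In dogs, about 45% dextrose can cause diarrhea, probably osmotic, with raised pH, reduced acids and altered bacteria. A baseline like that makes every ingredient appear active. Findings are mixed and pigs may tolerate sugar better, so verify each batch.
2. Do not judge by collected fecal mass, because liquid feces drain away.
3. Calculate dry-basis acids as wet concentration divided by dry matter fraction. This removes dilution but leaves the other effects of illness.
4. Contrast every pair of rations. Similar starch groups that all sit far from the basal group cast doubt on the baseline.
5. Rank only tolerated rations, and name any basal diarrhea as the likely cause of that group's differences. Allow ties, since a fourfold step between low resistant starch levels may barely affect total acids or bacteria. If only one ration remains, report the effect as undetermined.
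6. Read diversity beside clinical signs, because it can rise during diarrhea.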